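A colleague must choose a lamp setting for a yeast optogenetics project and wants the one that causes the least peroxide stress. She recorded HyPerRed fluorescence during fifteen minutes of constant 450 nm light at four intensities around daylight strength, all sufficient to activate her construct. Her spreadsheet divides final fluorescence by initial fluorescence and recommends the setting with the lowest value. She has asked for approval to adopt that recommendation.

HyPerRed fluorescence under constant blue light reflects bleaching as well as oxidation. It can hold steady for a couple of minutes, though this needs checking locally, and then sink faster under brighter light while peroxide increases. Her spreadsheet could therefore recommend the most stressful setting.

Before choosing, she should record the peroxide-insensitive C199S variant identically at all four intensities. After normalizing both probes to their pre-light values, she should divide the sensor by the control average at each matching time and intensity. Peroxide appears as reduced fading, so she should choose the setting whose ratio rises least above 1.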